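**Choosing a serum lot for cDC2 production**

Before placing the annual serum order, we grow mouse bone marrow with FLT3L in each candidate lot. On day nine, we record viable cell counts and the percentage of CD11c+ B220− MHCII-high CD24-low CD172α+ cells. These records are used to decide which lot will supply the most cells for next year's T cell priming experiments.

Buying the lot with the largest gated yield can mislead, because half those cells may be precursors that capture antigen well but prime poorly.

1. Add CD115, CX3CR1 and CD83, staining cold because CD115 is unstable.
2. Count and sort CD115− CX3CR1− cells within the gate, because these are the functional cDC2s and precursors are double-positive.
3. Divide them by CD83, since equal yields can conceal different maturity.
4. Rank lots by double-negative yield and confirm priming, because that is what the cells are for.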